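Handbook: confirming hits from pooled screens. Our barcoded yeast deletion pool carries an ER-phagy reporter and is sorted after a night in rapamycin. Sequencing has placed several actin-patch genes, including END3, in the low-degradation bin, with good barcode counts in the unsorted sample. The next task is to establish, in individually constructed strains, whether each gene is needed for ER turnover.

1. Expect fresh knockouts with severe patch defects to die overnight. Good barcode counts for a normally sick mutant suggest that passaging selected suppressors, which your remake will lack.

2. Spot the collection isolate, its parent and fresh knockouts at 25°C and 37°C. If only the fresh knockouts are temperature sensitive, plan from their behavior. This suggests suppression without proving it.

3. Count dead cells early and late in treatment, because the evidence for death is only qualitative. Keep the overnight endpoint wherever fresh strains survive.

4. Otherwise, remove the function acutely, since bigger cultures contain the same dead fraction. Treat an End3 and Pan1 double degron strain with 250 µM auxin for 90 minutes, verify protein loss, and add 200 ng/mL rapamycin.

5. Score the percentage of Atg11 puncta overlapping Atg40 at zero and three hours, because acute loss can also kill overnight. Look for a blunted rise relative to vehicle and auxin-treated untagged controls.

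6. Measure degradation in myo5Δ, since overlap reports only an early step, and check Pho8Δ60 activity to exclude general autophagy failure.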